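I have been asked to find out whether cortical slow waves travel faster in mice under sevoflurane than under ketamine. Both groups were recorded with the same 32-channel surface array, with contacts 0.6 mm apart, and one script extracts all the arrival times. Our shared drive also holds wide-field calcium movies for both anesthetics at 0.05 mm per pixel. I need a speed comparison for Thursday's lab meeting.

Speed is the inverse magnitude of an arrival-time gradient, and differently oriented gradients partly cancel when averaged. Our array could therefore make the more convoluted waves look straighter and faster, even reversing the ranking. Sharing a script won't prevent that, and high planarity on the array can't exclude it.

So I'll start with the movies, checking that their doses match ours. Within stable stretches, I'll filter at 0.1–5 Hz, find upward Hilbert-phase crossings of −π/2, and cluster them into waves. Arrival times T give local speed v = 1/‖∇T‖, and the phase's optical-flow vectors u give planarity P = ‖Σu‖/Σ‖u‖.

Then comes the deciding step. I'll downsample the signals to 0.1, 0.2, 0.4 and 0.6 mm, detect waves afresh each time, and plot speed, planarity, wave count and interwave interval against spacing. I'll repeat this using local minima as transitions.

I'll trust a ranking only if it persists toward finer spacing, and call it scale-dependent if the curves cross. Calcium is slow and indirect, so I won't present it as ground truth.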